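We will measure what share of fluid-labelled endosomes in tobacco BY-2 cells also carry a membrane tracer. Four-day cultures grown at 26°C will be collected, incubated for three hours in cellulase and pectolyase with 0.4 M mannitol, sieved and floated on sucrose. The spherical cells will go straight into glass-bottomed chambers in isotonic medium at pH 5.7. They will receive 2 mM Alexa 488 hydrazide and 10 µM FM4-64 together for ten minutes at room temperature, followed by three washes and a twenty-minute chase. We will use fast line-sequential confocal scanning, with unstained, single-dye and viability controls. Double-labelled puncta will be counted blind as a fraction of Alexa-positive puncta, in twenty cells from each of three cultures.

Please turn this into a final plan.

The whole measurement depends on seeing Alexa-positive puncta, so my first concern was whether an endosome holds enough dye. At 2 mM, a lumen 100 nm across contains roughly 600 molecules, which should be visible once the bath is cleared. Some dye will recycle or reach the vacuole during the chase, but probably not all of it in twenty minutes. Digestion removes the wall that might trap dye, and the single-dye and viability controls cover bleed-through and leaky cells. Line-sequential scanning should keep moving endosomes aligned between channels.

I am less sure that the cells will still be there to image. Fresh protoplasts adhere poorly to bare glass, and these have just been selected for floating, so carried-over sucrose could slow their settling further. They then face three washes thorough enough to remove a very bright bath. Vigorous exchanges risk removing or bursting them, while timid ones leave background that hides the faintest puncta and biases the count towards large compartments. I cannot tell how severe the losses would be, but nothing described holds the cells in place.

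A high double-labelled share is the natural expectation, since fluid enters enclosed in membrane. It will describe detectable compartments in protoplasts after this chase, and may differ in walled cells.

For the final plan, rinse the floated protoplasts once in isotonic mannitol medium and let them settle for about twenty minutes in chambers coated with poly-L-lysine. Before adding dye, take the unstained chamber through the three washes to confirm that intact cells stay attached, allowing longer settling if they drift. Then label, chase, scan and count as proposed, treating the three cultures as the replicates.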